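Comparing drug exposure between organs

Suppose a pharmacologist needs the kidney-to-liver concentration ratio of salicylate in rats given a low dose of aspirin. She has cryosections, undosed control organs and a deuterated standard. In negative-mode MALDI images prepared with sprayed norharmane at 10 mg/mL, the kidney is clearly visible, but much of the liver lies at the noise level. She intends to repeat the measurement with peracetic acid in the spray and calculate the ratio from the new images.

The ratio is only as reliable as its denominator, so her first task is to lift the liver signal above noise. An internal standard cannot recover ions that go undetected.

The amount of additive is decisive. Near 5 mM, she can hope for roughly double the signal. At 1 mM little changes, while 10 mM leaves her worse off than before, probably in part because the crystals become coarse and irregular. A conventional series of 1, 10 and 100 mM would miss the improvement entirely.

She should instead dry triplicate droplets of 1 mM salicylate on control sections of both organs and spray matrix containing 0, 2, 3.5, 5 or 7 mM additive. Gain is the mean raw intensity at m/z 137.02 divided by that with plain matrix. She should accept a gain larger than the scatter where polarized light also shows a fine, continuous coating, preferring less additive when results tie. This local check matters because the window rests on limited evidence.

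Only then should she spray the deuterated standard with the matrix, calibrate the analyte-to-standard ratio separately on each organ, and divide the resulting concentrations.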